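Weighing single cells in liquid is meant to reveal how fast they build new material. Early in division, however, swelling can add to the gain, possibly through ion uptake, so biosynthesis may be overestimated unless swelling is inhibited.

Capping cysteine with a reagent is meant to capture its free pool for measurement. The reagent also recovers cysteine bound reversibly to pyruvate, so that reading is high too. Both signals have a second source, which repetition cannot remove.

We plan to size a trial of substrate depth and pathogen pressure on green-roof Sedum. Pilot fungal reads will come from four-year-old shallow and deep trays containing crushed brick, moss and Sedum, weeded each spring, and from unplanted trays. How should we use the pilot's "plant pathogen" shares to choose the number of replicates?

A power calculation inherits whatever its input includes, and a composite input can promise an effect that the target lacks. Moss parasites may stand where swelling and bound cysteine stood, inflating apparent pressure on Sedum and leaving us with a trial sized for the wrong fungus. This is only a suspicion on roofs, but no inhibitor is needed to check it, as taxa can be separated computationally.

One taxon on an overlooked host could supply most of the pilot effect, and neither weeding nor absence from unplanted trays excludes this. Before fixing replication:

1. Record moss cover in every tray.
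2. Rank taxa by their contribution to the depth difference, and check the leaders' hosts.
3. Refit without the dominant taxon and specialists on other plants, comparing effect sizes.
4. Calculate replication from the tray-to-tray variance in the summed share of plausible Sedum pathogens, including the dominant taxon if it qualifies.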